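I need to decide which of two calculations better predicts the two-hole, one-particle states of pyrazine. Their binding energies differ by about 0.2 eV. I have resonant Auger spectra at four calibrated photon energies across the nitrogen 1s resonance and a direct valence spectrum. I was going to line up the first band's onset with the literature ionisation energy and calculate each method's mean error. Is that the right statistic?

A valence band's vibrational envelope, including its onset, can change on resonance because the nuclei move before decay. Exciting equivalent nitrogens may also activate new modes. Mistaking excited levels for the origin lowers your binding energies by one to a few tenths of an eV, enough to favour the wrong calculation under any statistic.

First calibrate the direct spectrum with the adiabatic energy. Compare each isolated participator band with its direct shape at all four energies, matching resolution and freeing height and offset. Anchor on the least changed band that retains a measurable peak, whichever band that is.

Take BE_ref from that same peak in the direct spectrum and measure its resonant position, KE_ref. For each spectrum, Δ = (hν − BE_ref) − KE_ref, and your binding energies are hν − (KE_measured + Δ). Without a stable band, obtain Δ off resonance with identical analyser settings.

Confirm that only broadening and hot bands extend below the adiabatic energy. Then compare mean absolute errors, ranking the calculations only if your uncertainty, including residual shape changes, is well below 0.2 eV.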